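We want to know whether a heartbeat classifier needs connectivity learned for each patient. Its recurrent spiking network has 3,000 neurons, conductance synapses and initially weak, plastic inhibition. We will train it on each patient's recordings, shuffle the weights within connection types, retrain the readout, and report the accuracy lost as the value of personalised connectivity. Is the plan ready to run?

Model answer: It is not, because it assumes that an alteration changes only the property under test. Whatever else depends on the altered parts can fail too, and the two losses are counted as one. In the enzyme AMPK made in bacteria, replacing one cysteine also removes a phosphate elsewhere, by an uncertain mechanism, so a working enzyme can seem unresponsive to drugs.

Likewise, shuffling removes patient-specific structure, but can also leave heavily driven neurons under-inhibited, probably destabilising firing. Personalisation would be overvalued.

A collapse after shuffling does not show that the gain required learned connectivity. Add a never-trained network, which can recover nearly all of the gain once its balance is matched. Calculate g, the inhibitory-to-excitatory ratio of mean peak conductance × decay time × driving force at rest. Draw weights from the initial distribution, multiply inhibitory ones by g_trained/g_initial, and disable plasticity. Verify comparable firing, retrain the readout, and report the trained network's held-out advantage over this control.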